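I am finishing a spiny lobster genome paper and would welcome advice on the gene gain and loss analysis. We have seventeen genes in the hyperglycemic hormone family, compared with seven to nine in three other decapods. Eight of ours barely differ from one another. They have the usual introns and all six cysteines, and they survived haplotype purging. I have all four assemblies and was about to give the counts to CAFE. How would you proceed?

Hold off on CAFE, because it will treat every extra copy as a host gain. Your eight could be one gene aboard a large endogenous DNA virus present eight times. Introns, cysteines and survival of purging are all compatible with that. Nobody knows how common this is, but your assemblies let you check.

Start by aligning long flanks from the eight loci and comparing them with endogenous virus sequences, including nimaviruses. If neighboring genes repeat too, extend a consensus of the shared region until you reach both termini, which may be hundreds of kilobases apart. Use profile searches to look for viral polymerase, capsid and envelope genes.

Then count the element itself. Map it back, set the identity cutoff from the observed distribution, and divide nonoverlapping matched bases by consensus length. Half the number of host junctions should roughly agree. About eight elements would be telling, but verify that each hormone gene sits within one.

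Screen the other three decapods likewise. Set aside virus-borne genes, flag uncertain fragments, and run CAFE on the remaining nonallelic host copies.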